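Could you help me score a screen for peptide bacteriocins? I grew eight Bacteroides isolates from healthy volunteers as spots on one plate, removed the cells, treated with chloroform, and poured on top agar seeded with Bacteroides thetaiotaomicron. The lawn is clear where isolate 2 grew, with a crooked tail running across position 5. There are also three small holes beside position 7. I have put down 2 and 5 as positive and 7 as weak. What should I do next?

The clearing at position 5 is joined to position 2 by a tail, so one producer could explain everything. A peptide that enters agar poorly can remain on top and be carried along during the pour, leaving streaks and separate holes, sometimes far away. Isolate 2 is your best candidate, but change 5 and 7 to unresolved. Being nearest to those holes does not make 7 their source.

1. Regrow all eight isolates, one per plate, and include a plate without a producer. This separation matters most.
2. Outline each spot before removing the cells, pour without swirling, and mark the pouring point and direction.
3. Pour duplicates from the opposite side. Transport by the overlay is only inferred from such patterns, so check whether the tails follow the flow. Similar holes on the control would suggest faulty top agar.
4. Log footprint clearing, tails and detached holes separately.

Call an isolate positive if it repeatedly inhibits when alone, even if the outline changes. Drop the label "weak," since these shapes do not measure potency.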